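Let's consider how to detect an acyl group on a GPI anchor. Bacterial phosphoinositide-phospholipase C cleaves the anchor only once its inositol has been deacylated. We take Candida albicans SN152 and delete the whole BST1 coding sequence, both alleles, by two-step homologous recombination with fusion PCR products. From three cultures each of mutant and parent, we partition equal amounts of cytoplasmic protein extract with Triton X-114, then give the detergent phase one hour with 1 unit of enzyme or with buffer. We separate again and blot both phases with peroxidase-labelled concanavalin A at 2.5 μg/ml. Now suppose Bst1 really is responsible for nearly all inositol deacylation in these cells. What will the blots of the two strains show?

We can start by following one anchored mannoprotein. Its lipid carries it into the Triton X-114 detergent phase, while soluble glycoproteins leave in the first aqueous phase. If its inositol has been deacylated, phospholipase C removes the lipid and the protein moves into the water at the second separation. If the acyl group remains, it occupies the inositol 2-hydroxyl that the enzyme needs for cleavage, so the protein stays in the detergent.

Will we see that movement? A cytoplasmic extract stripped of membranes by ultracentrifugation would contain little substrate, but an ordinary lysate cleared of walls retains anchored proteins, and release from the parent confirms their presence. Concanavalin A also binds transmembrane glycoproteins, which will remain in the detergent in both strains. They may obscure the loss from that phase, but they will not conceal new bands in an aqueous phase already depleted of soluble proteins.

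We might also wonder about stray mutations from two rounds of transformation. These occur in Candida, but to change our prediction one would have to supply a replacement deacylase activity or largely eliminate anchored proteins. Neither is likely, and we have stipulated that Bst1 does nearly all the deacylation. Restoring BST1 would formally confirm the attribution, but we have no reason to expect a different pattern.

For the parent, we therefore expect enzyme treatment to produce clear concanavalin A-reactive bands or smears in the aqueous phase, with a corresponding partial loss from the detergent phase. For the mutant, the signal will stay in the detergent phase, and the enzyme-treated aqueous lane will look much like its buffer control, with at most faint release. Buffer-only aqueous lanes should be nearly empty for both strains. That resistance in the mutant is the expected signature of anchors retaining their inositol acyl group.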